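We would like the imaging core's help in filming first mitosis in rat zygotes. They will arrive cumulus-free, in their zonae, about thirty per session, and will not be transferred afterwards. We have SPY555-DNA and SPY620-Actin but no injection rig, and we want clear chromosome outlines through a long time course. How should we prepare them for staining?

Your cells come inside a porous envelope, which people tend to ignore when a probe is small. Yet being small enough to pass through doesn't ensure that a probe will label as well as it would after the envelope is stripped. If your rat zygotes label weakly in their zonae, we could end up compensating with light and disturbing mitosis.

For rats this is only a suspicion. In mouse zygotes, one laboratory reports much stronger labeling with these dyes after zona removal in acid Tyrode's. The mechanism is unknown, so we should test before committing.

Please split one collection. Leave half intact, and watch the rest in acid Tyrode's, retrieving and washing them as soon as the zona dissolves. Stain both halves in your rat medium, starting from the mouse conditions of 1:1,000 DNA dye and 1:2,000 actin dye for 1.5 hours without oil. We will compare background-subtracted intensities at identical, unsaturated settings, and check cleavage against unstained embryos of both preparations. If the stripped zygotes are brighter and divide normally, we will adopt removal and set the exposure on them.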